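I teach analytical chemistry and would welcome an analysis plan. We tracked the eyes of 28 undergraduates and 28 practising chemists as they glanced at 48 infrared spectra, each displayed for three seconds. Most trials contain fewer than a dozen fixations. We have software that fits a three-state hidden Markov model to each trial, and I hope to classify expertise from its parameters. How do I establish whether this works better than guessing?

Plan on running the complete analysis many times. Fitting begins from random values, and short scanpaths can yield quite different models from different starts. That can tip significance either way, even averaged over 48 spectra. A permutation test on one run misses this because the models never change.

1. Write down at least ten seeds before seeing results. Refit every trial under each, always with three states ordered by the same rule.

2. Reduce the parameters to their first principal component, since each classifier has only 56 scanpaths. Let nested cross-validation decide on any more.

3. For each seed and spectrum, cross-validate a linear discriminant classifier. Derive scaling, components and weights from training data alone, and never scale students and chemists separately.

4. Generate about 2,000 shuffles of expertise among people, and repeat step 3 with the same shuffles for every seed. Expect an average near 50%. Anything much higher calls for a search for leakage, which extra features worsen.

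5. Tabulate mean accuracy, median accuracy, shuffled accuracy and p for every seed. Never keep the best seed, overall or per spectrum, as that can turn noise into an apparent effect. The median may be steadier, but needs its own permutation distribution.

6. For one overall test, average across spectra and seeds, and use p = (1 + b)/(1 + B), where b of the B shuffled averages reach the observed value. This extension is reasonable but unvalidated, so retain the full table. Add seeds until the between-seed standard deviation divided by the square root of the seed count is small beside your margin over chance.

7. Analyse fixation counts and durations as well, since they may reveal differences that classification misses.

If seeds disagree about significance, present the finding as fragile. Agreement establishes computational stability, while replication needs new data.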